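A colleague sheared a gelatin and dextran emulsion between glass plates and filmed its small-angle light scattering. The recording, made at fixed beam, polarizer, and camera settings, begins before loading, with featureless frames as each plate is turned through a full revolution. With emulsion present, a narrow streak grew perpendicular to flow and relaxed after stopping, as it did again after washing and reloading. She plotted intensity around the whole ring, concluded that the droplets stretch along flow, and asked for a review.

Accept her interpretation and keep the whole ring in the analysis. A streak in this direction is misleading when it comes from the plates or optics. In that case it also shows up without a sample, though perhaps only at certain plate angles. Her recording already covers a complete turn of each empty plate at the measurement settings, and those frames contain no streak. The feature also returned in a fresh loading and followed the deformation. Masking it would throw away the signal she set out to measure.

She can finish in the ordinary way, comparing intensity against azimuth in the same band of scattering vector for every frame, clear of the beam stop. The two maxima should lie about 180° apart, and their positions and widths can be reported through shear and relaxation. An elongated object scatters most widely across its short dimension, so a perpendicular streak fits droplets drawn out along flow. Her conclusion properly concerns micron-scale droplets and makes no claim about the orientation of individual polymer chains.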